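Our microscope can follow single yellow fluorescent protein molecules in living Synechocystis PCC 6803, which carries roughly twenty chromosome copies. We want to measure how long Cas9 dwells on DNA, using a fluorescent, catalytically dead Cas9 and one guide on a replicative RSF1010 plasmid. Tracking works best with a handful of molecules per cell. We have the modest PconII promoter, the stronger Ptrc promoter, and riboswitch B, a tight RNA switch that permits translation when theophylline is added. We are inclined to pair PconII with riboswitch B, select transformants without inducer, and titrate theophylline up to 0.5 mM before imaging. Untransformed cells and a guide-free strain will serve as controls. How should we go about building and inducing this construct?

A Synechocystis cell about two micrometres across holds roughly four femtolitres, so five molecules amount to only about two nanomolar. We need very little expression, especially from a plasmid present in multiple copies. Ptrc would raise both the leak and the induced level, whereas PconII with riboswitch B starts us near the useful end of the range.

During the many generations of selection, a burdensome protein could favour cells that have broken the construct. Here, though, the enzyme cannot cut, translation is largely off, and a few molecules can occupy only some of the twenty target copies. There should be little advantage in losing it, so selection without inducer is sound.

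Once theophylline goes in, protein will accumulate and the fluorophore will mature over hours, with slow growth providing little dilution. Counts will therefore depend on time as well as dose, and will vary with plasmid number. That is manageable within the proposed titration, because we can see which cells contain resolvable spots. Theophylline is stable and generally tolerated at 0.5 mM, and untransformed cells will show us the pigment background.

The fluorophore keeps changing after imaging begins, however. Yellow fluorescent protein typically bleaches within seconds of single-molecule illumination, while dead Cas9 can stay on a matching target for tens of minutes or longer. The apparent loss rate is the sum of unbinding and bleaching, so continuous imaging risks reporting mainly the life of the label. The guide-free strain cannot calibrate this, as it should lack long-lived binding.

We would build PconII with riboswitch B driving the fusion on RSF1010, express the guide constitutively, and select without inducer. We would then titrate from zero to 0.5 mM for a fixed period, such as overnight, and use the lowest dose giving a handful of spots. We are fairly confident in this construct. Our one addition is to image with several different dark intervals between identical exposures, so that bleaching can be separated from departure.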